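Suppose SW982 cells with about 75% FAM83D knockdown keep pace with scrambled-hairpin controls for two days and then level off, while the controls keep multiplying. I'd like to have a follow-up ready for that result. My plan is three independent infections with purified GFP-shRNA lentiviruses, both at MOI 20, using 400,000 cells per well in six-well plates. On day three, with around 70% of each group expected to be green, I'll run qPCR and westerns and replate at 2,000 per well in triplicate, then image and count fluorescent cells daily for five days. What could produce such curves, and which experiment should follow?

The telling detail is the two days of matched growth. The knockdown cells attach and divide normally, then stall about five days after infection. Could that be stress from the virus at MOI 20? To separate the curves, the stress would have to fall mainly on one group, yet both receive purified virus at the same dose, reach similar transduction and are counted by GFP. The controls carry that burden and keep multiplying, so infection itself doesn't explain the plateau.

The natural reading is that these cells need FAM83D for sustained expansion, with the delay reflecting continued protein depletion or defects accumulating over a few divisions. A flat count could mean that the cells have stopped cycling, or that death now balances division. FAM83D's role at the mitotic spindle makes both plausible.

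Follow up by measuring cycling and death together. Seed larger parallel cultures and sample on days two, three and four after replating, keeping the floating cells. Analyse GFP-positive cells for EdU incorporation and DNA content, using a GFP-compatible protocol, and stain a separate aliquot with annexin V and a viability dye.

Less EdU with accumulation in G1 would indicate a block before S phase, while more 4N or polyploid cells would point to a G2 or mitotic defect. Rising annexin V would show that death contributes. Include an shRNA-resistant FAM83D rescue to tie whichever mechanism you find to the gene.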